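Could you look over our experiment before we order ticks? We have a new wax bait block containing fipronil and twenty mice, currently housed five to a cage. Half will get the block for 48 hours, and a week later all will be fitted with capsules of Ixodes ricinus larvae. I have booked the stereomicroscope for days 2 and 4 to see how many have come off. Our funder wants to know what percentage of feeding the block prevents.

The change that matters most is to collect the fully fed larvae from each mouse. You will miss many feeders under the microscope, and on treated mice the dead stay attached while newly visible larvae make up for those that drop. The difference between your two counts could suggest complete control from a block that lets ticks through. Here is what I would do.

1. Put 40 larvae on every mouse, running the ten treated animals and ten controls together.
2. At infestation, move each mouse into its own wire cage over a water moat.
3. Start searching the moats that day. Search twice daily through day 4, and keep going while any live larvae are feeding. Record flat and replete larvae separately for each mouse.
4. Average the replete counts for controls (C) and treated mice (T). Give your funder 100 × (C − T) / C.
5. Hold the replete larvae, labeled by host, for about eight weeks, and apply the same formula to molted nymphs per mouse. Efficacy may rise by a few points, though evidence on the amount is limited and your own counts will tell you.
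6. Analyze mice as the replicates, and say how many produced any replete larvae. With five sharing a block, one may eat very little and supply every survivor.
7. Measure plasma fipronil sulfone in all ten treated mice, and plot it against their replete counts to see what level protects. A mouse below the quantification limit may still be partly protected.
8. Make sure every control yielded replete larvae. Then work out what share of the applied larvae you can account for in each group, since uneven losses can distort the result.

Keep your microscope booking, but use it only to document larvae dying while attached. Tell the funder, too, that this is a laboratory figure and that efficacy outdoors remains to be tested.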